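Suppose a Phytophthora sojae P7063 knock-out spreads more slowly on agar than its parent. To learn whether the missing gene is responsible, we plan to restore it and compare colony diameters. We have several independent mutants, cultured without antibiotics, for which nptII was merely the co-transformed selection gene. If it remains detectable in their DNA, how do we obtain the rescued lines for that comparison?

Colonies on a selection plate have two sources:

Total colonies = newly resistant transformants + recipient cells that survive anyway.

The second term depends on whether the old nptII functions. Genomic PCR measures only its presence, and resistance often disappears in drug-free culture while the band remains. The band therefore cannot choose the marker.

Function is read from growth on 50 μg/ml G418, against wild type and a resistant line, and from nptII RT-PCR, with actin and resistant-line controls. Weak growth with detectable transcript makes the second term large. Those false positives would still grow slowly and could be mistaken for failed rescue.

With neither growth nor transcript, the second term vanishes in a P7063 Avr1b-1 knock-out, and fresh nptII yields real transformants. Since that is not a given for other mutants, we measure the term directly, by treating part of our protoplast batch without plasmid and plating it on G418.

It follows that we should retransform a doubly negative line using fresh nptII and, given an empty control, measure diameters of purified, genotyped colonies expressing the restored gene.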